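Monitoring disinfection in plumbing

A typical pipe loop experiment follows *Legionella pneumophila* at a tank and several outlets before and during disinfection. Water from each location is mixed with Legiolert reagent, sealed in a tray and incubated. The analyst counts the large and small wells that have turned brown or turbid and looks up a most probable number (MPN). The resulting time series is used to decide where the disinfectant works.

These counts are presumptive, because other bacteria can give the same signal. An organism established in one outlet can saturate its trays month after month while the tank yields real *L. pneumophila*. Blanks, positive controls and dilutions do not identify the growth.

Confirm wells from every tray before discarding it. Under BSL-2 containment, sample randomly chosen positives of both sizes and test them by species-specific PCR. When all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n), or 74% for ten wells. Report the MPN together with n.

If any well fails, test the remaining positives and recalculate from the confirmed large and small counts, or declare the tray unquantifiable. MPN is nonlinear, so scaling it by the confirmed fraction is invalid.

Collecting about one liter leaves enough to concentrate for qPCR and plating on buffered charcoal yeast extract agar. Saturated trays alongside negative plates and sporadic qPCR detections suggest interference. Assess disinfection only from confirmed counts, remembering that false positives do not establish the target's absence.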